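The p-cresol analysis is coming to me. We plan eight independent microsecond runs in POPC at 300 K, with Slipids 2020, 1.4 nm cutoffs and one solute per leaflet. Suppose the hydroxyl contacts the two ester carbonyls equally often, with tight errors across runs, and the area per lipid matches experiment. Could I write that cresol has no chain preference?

A null result suggests poor sampling, but tight agreement among eight runs would answer that.

Still, I'd be finding two sites alike in a model that might have made them alike. Optimizing one region can erase distinctions just beyond it, and a correct overall dimension says little about those.

This release improves the headgroup and glycerol, and probably in consequence puts POPC's esters at one depth. Equal contacts might reflect only that, so I couldn't yet claim anything about real cresol.

The area is no reassurance, since it stays put while the sn-1 order error grows about fourfold and the C2 and C3 hydrogens split. I need matched solute-free runs with this and the original release. I'll compare upper-chain order with NMR, mark same-carbon differences over 0.02, and ask whether sn-1's ester is deeper beyond block-averaged error, as structure suggests. Those tests should favor the original. Then I'll repeat the cresol runs with it, and write "no detectable preference" only if the equality survives.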